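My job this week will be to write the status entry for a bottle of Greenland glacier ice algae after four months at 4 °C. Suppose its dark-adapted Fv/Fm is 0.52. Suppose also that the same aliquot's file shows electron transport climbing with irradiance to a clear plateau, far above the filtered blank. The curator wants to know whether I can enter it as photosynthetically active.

A ratio near 0.5 in an old sample makes me pause. Mixed communities of these algae give about that value after five months at 4 °C even though no photosystem II electron transport can be measured. If 0.52 were all I had, my entry could say only that variable fluorescence remains.

But I have more than that. Transport measured across rising irradiances is a rapid light curve, the very test I would have requested. Its values come from rETR = 0.5 × E × (Fm′ − F)/Fm′, where E is irradiance, F is fluorescence in the light and Fm′ is the peak during a saturating flash. A clear rise and plateau mean that electrons keep flowing under illumination. The curve also belongs to this aliquot, so I am not borrowing evidence from a fresher one.

I don't need to explain why the ratio is lower than in fresh material to answer the curator, and I need no further assay. I'll enter the bottle as photosynthetically active, citing the curve's maximum and listing the Fv/Fm beside it.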